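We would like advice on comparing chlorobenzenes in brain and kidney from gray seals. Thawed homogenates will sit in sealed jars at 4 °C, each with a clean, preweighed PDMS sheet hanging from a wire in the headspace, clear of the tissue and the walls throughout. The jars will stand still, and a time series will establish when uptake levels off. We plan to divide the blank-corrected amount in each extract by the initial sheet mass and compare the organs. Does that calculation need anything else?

Your calculation is fine as it stands. An extra term is needed when silicone lies in contact with tissue. The sheet then absorbs lipid, which carries contaminants into the extract and raises the apparent polymer concentration. In marine mammal homogenates, immersed sheets gain about half as much weight in brain as in kidney, so that design calls for weighing before and after exposure.

Your sheets hang in the headspace and touch nothing but their wires. Chlorobenzenes can reach them through the air, whereas nonvolatile tissue lipid stays in the homogenate. With the jars standing still, no tissue will splash onto them either. There is therefore no absorbed fat to account for in either organ.

Use your time series to confirm that each compound has reached its plateau, and provide enough homogenate to keep depletion below 5%. Then calculate C = A / m, where A is the blank-corrected amount and m is the initial sheet mass. Compare brain and kidney directly on those values, with no lipid correction.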